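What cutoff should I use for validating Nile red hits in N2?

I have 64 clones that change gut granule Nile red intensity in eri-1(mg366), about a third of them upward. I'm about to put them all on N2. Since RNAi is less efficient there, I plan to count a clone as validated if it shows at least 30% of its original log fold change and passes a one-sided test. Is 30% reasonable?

Any cutoff of that kind will throw away clones that act strongly in the opposite direction. Many hits will shrink in N2, but budget separately for a handful that reverse. Around 5% or more is only a rough guide, as the evidence is limited. Knockdown in eri-1 is deeper and extends further into tissues such as neurons, and either difference could plausibly change the sign. Even gut-specific genes can flip.

Run stage-matched N2 and eri-1 together, with pgp-2 RNAi as a dimming control, and switch to two-sided tests. Calculate log2(clone signal / empty-vector signal) within each strain, then plot one strain against the other with both zero axes drawn. Score clones as retained, weakened, unresolved or reversed, reserving the last for confidence intervals on opposite sides of zero.

Repeat the reversals independently and check the worms for stunting or gut damage. Then titrate each clone with empty-vector bacteria in eri-1. If a low dose gives the N2 direction, suspect depth. If not, compare gut-restricted and neuronal RNAi. Get mutant or rescue evidence before assigning a regulatory role.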